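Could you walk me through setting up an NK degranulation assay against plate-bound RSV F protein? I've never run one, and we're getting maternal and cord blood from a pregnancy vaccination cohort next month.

I'd test every plasma on NK cells from one healthy adult, so that differences reflect antibody rather than the weaker responses of cord cells. Screen a few donors now and freeze enough of one for the study.

Coat high-binding plates overnight at 4°C with stabilised prefusion F, 2 µg/ml in PBS. Wash, block with 5% BSA for an hour, add heat-inactivated plasma for two hours at 37°C, and wash again. Pilot dilutions from 1:20 to 1:2,500, then choose two or three below the plateau.

Add 50,000 purified NK cells or 300,000 PBMC per well, rested overnight in RPMI with 10% FBS and 1 ng/ml IL-15. Avoid human serum, which contains RSV antibodies. Include anti-CD107a from the start, add monensin and brefeldin A after an hour, and harvest at five hours. Stain for viability, CD3, CD56 and CD16, then intracellular IFN-γ. Gate on live CD3-negative, CD56-positive cells, because activation strips CD16.

Run duplicates, keeping each mother and cord pair on one plate. Include no-antigen wells, IgG-depleted serum, PMA/ionomycin and a pooled plasma standard. Report background-subtracted CD107a percentages or area under the dilution curve, with cord-to-maternal ratios alongside F-specific IgG.

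If donor cells prove variable, CD16-expressing NK-92 cells are a good substitute. Freeze cord mononuclear cells too if you want to test the babies' own NK function later.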